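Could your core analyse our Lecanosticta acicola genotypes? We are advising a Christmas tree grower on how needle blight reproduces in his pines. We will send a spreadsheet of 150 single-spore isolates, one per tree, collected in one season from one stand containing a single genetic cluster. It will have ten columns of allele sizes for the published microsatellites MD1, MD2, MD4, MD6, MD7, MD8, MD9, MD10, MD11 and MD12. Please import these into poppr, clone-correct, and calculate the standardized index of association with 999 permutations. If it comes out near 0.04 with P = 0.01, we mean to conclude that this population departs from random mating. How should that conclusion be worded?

The sampling removes several usual objections. Single-spore isolates of a haploid fungus give unambiguous genotypes, one isolate per tree limits resampling of local infections, and one season and one genetic cluster leave little room for associations created by pooling populations. The 999 permutations are adequate to support P = 0.01.

The null hypothesis is more troublesome. The test shuffles loci independently, whereas random mating can leave associations between loci close together on a chromosome. Publication of these markers does not establish that they are unlinked, and a spreadsheet of allele sizes carries no positions. Ten loci give 45 pairs, and the standardized index is essentially a weighted average across them. Three pairs at 0.6, with the rest at zero, would yield about 0.04. One tight group of three markers could thus supply the entire result. I do not know that these markers are linked, but locating their primers in a genome assembly requires no bench work.

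Clone correction also leaves a gap, since it removes only exact matches. Clonemates separated by one mutation or sizing error survive and can inflate a small index. Such isolates would reflect asexual spread, which is expected in this conidial pathogen, but would say little about mating among distinct lineages. Even a robust association would be compatible with considerable sexual reproduction, so it would give the grower no reason to discount airborne ascospores.

Before concluding, map the markers and retain one per closely linked group, then collapse near-identical genotypes and calculate the index. Report a departure only if significance survives, worded as: "Weak multilocus disequilibrium suggests a departure from random mating, consistent with partial clonality and not excluding sexual reproduction." Linkage is an unproven risk, but I am confident it could produce an effect this small.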